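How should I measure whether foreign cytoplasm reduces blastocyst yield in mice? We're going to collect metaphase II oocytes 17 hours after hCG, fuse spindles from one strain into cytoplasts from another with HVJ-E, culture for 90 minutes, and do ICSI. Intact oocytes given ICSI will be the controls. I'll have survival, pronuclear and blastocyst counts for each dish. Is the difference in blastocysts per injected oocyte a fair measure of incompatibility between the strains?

Comparing blastocysts per injected oocyte is the usual approach, but it counts losses from your procedure as incompatibility. With fusion and recovery ahead of ICSI, some mouse oocytes activate before they receive sperm, and normal fertilization runs about 20 percentage points below that with injection first. Fewer zygotes would give you fewer blastocysts even with perfectly compatible strains.

Injecting the intact recipient and exchanging spindles immediately keeps fertilization near the ICSI-only rate. Labs report different outcomes here, so run both orders beside ICSI alone for several sessions, using oocytes of matching age. Log survival, then calculate the proportion of survivors with two pronuclei and a second polar body. Switch if injection first is reliably ahead, and keep your schedule if both orders match the controls.

Use the chosen order for all reconstructions, including a same-strain transfer group to account for the manipulation itself. Then report fertilization separately, and judge developmental incompatibility by comparing blastocysts per normally fertilized zygote between same-strain and cross-strain transfers.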